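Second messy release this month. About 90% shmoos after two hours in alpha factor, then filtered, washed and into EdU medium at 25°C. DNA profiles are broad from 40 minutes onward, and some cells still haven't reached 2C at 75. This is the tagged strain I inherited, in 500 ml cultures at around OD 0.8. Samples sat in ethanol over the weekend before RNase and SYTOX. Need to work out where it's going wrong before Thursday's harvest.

My best bet is uneven release from alpha factor carryover. A 500 ml culture at OD 0.8 makes a thick filter cake that washes slowly and poorly. Start the arrest at OD 0.2 to 0.3, split it across filters, wash with at least a culture volume of 25°C medium, and resuspend thoroughly with 50 µg/ml Pronase. Check whether the strain is bar1, since those need only about 50 to 100 ng/ml alpha factor and release badly from higher doses.

Next is incomplete arrest. Two hours is only about one generation at 25°C, and dense BAR1 cultures degrade the pheromone. Allow 2.5 hours, with a second dose after an hour if BAR1, and aim for under 5% budded cells. After that, suspect the tag, especially on a replication protein, or too much EdU. A weekend in ethanol is fine.

Today, sonicate and rerun your leftover samples with singlet gating. If even time zero is broad, redo the RNase and add proteinase K before blaming the release. A distinct 2C peak at time zero suggests incomplete arrest. Cells stuck at 1C later suggest failed release, whereas cells lingering between peaks suggest slow replication. Some spread at 40 minutes is normal at 25°C, so the laggards at 75 matter most.

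Before Thursday, run 25 ml pilots of the tagged strain and its untagged parent, each with and without EdU, using the lower density and Pronase. Take flow samples and count buds every 10 minutes to 90 minutes. Late, scattered budding means a release problem, while prompt budding with slow DNA synthesis implicates replication.

If all four look clean, harvest under those conditions, using more flasks to recover the yield. If only the EdU cultures lag, reduce it to around 10 to 25 µM and check the signal. If only the tagged strain lags, try another isolate, and postpone the big harvest to retag if that also fails.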